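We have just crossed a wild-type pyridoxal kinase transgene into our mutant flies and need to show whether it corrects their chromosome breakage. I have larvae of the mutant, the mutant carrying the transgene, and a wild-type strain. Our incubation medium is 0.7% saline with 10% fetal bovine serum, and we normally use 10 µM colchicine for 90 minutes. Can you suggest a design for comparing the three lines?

Your normal protocol suits this comparison. The thing I checked was the medium, because adding 1% glucose causes many dividing cells in this mutant to hold on to their spindles through colchicine treatment. That would call for 1.7 mM tyrosine across all groups. You are using plain saline and serum, in which the mutant arrests as wild type does, so no supplement is needed.

1. Rear the three lines under matching conditions and dissect larvae of the same stage.
2. Process them side by side at 25°C with your usual colchicine treatment, followed by hypotonic swelling and fixation.
3. Have a colleague conceal the slide labels, then collect roughly 800 metaphases per line from no fewer than eight brains.
4. Divide each brain's aberration count by its metaphase count and multiply by 100.
5. Compare the lines, treating each brain as one replicate.

The main contrast is between mutants with and without the transgene. If the transgene brings breakage down toward the wild-type level, you can attribute the damage to loss of the kinase.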